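In genomic investigation of Listeria monocytogenes outbreaks, a pulsed-field gel electrophoresis (PFGE) match plus a small genetic distance is unsafe grounds for counting an isolate as a member. An isolate with no known link can lie just a few core alleles or SNPs from outbreak isolates, closer than some are to each other. With core genome multilocus sequence typing (cgMLST), UPGMA can place it inside the outbreak clade. A minimum spanning tree can blur the distinction even with whole-genome MLST.

Sequence the cases, unrelated PFGE matches, an outgroup of the same sequence type, and many source isolates; about fifty is a workable starting number. Build the cgMLST tree by neighbor joining on assembly-based or summary (combined) allele calls, ignoring missing loci pairwise. This can recover the separation that UPGMA misses, with no new data. Avoid relying on assembly-free calls alone, with which neighbor joining can also fail.

Confirm with a whole-genome MLST or SNP phylogeny, either of which can separate such an isolate despite the small distances. For SNPs, a workable approach is to map reads to a closed outbreak genome, filter regions with three or more variants within 1,000 bp in any one genome, and build a bootstrapped maximum likelihood tree. List the variants separating each candidate from every clade member, and inspect reads where methods disagree. Falling outside the clade does not rule out a shared upstream supplier, so exposure and traceback evidence still matter.

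UPGMA assumes equal evolutionary rates, whereas neighbor joining does not. A possible explanation for the misplacement is that recent common ancestry leaves so few distinguishing core alleles that unequal rates or missing calls tip the result. Whole-genome confirmation helps whatever the cause.

To check your own data, build neighbor-joining and UPGMA trees from the same cgMLST calls and compare the candidate's distances with the range inside the outbreak. Disagreement or overlap means waiting for whole-genome and exposure data, while agreement with a wide gap means algorithm choice is unlikely to matter.

This behavior is established for one L. monocytogenes ST5 cluster, using a 1,748-locus core scheme in BioNumerics 7.5, and its frequency is unknown. In that setting, UPGMA works on whole-genome MLST, and distance alone separates an isolate hundreds of SNPs away. Other lineages, species, schemes and software are untested, so treat the error as possible there too.

By default, judge membership by clade, confirm it with a whole-genome phylogeny, and decide alongside the epidemiology, even when small distances look conclusive.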